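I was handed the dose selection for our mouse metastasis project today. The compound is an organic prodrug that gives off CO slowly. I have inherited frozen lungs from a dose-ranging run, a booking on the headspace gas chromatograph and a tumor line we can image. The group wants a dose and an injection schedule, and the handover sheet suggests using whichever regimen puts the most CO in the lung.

What would those lungs tell me? Untreated tissue already holds roughly 8–9 pmol/mg of CO, and a useful dose might add less than the scatter between animals. Using n = 16×(SD/difference)², I would need about 36 mice per group to see 1 pmol/mg at an SD of 1.5. Even then I wouldn't know whether tumors respond. Chasing a visible rise could make me discard a good dose.

So I need tolerability and carboxyhemoglobin checks in healthy mice, followed by two to four weeks in the tumor model, initially with about six per group. Each dose gets a matched CO-depleted control, because the leftover molecule might have activity of its own. I'll run split and single weekly injections concurrently at equal totals.

With weekly images, I'll fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. I'm fixing my rule now: the lowest tolerated dose advances if d is usefully negative and its whole 95% interval is below zero. Histology will check that choice, and lung CO will remain descriptive.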